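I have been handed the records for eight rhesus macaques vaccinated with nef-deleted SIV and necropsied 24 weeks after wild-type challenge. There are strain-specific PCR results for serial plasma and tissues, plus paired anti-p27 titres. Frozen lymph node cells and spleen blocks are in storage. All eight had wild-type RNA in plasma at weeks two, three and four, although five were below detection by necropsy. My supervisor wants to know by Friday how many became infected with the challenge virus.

My first question is whether any call will depend on negative PCR results alone. That is where late necropsy misleads: virus can infect, be contained without detected viraemia, and leave little nucleic acid months later. For an animal like that, I would test node T cells against Nef peptides absent from the vaccine and stain spleen for wild-type Nef.

Here, every animal had challenge virus in three successive bleeds. The five that later became negative already have their infections on record. Ordinary PCR classification will answer the question, so I will proceed as follows.

1. I will match sample identities and dates to the challenge records, so that each positive belongs to the right animal.

2. I will check assay specificity. Pre-challenge plasma, vaccine-only template and extraction blanks should be negative in the wild-type reaction, and its positive controls should amplify.

3. I will confirm that the early signals are clearly above the detection limit and that replicates agree. Any doubtful sample gets a fresh extraction.

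4. I will tabulate tissue DNA and cell-associated RNA separately for each strain. These show where virus remained detectable, but a negative tissue cannot cancel earlier viraemia.

5. I will compare anti-p27 titres before and after challenge. A rise supports the call, while a flat titre does not overturn confirmed plasma results.

6. I will record each confirmed animal as overtly superinfected, listing peak and final loads to show how well it controlled the virus.

Provided the routine checks pass, my answer is eight of eight infected, with five later suppressing plasma virus below detection. The cells and blocks can stay in storage, because neither a positive nor a negative Nef result would change that count.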